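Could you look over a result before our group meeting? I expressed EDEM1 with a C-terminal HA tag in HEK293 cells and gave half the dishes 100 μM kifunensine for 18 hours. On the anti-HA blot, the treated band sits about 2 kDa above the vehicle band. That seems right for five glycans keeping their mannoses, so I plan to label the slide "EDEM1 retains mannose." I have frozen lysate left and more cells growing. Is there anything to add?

Add a PNGase F digest before using that label. EDEM1 loses its signal sequence slowly, and long kifunensine treatment can leave it migrating more slowly even without its N-glycans. Extra mannose on five glycans would add about 0.8–3.2 kDa, and an uncleaved signal sequence about 2–4 kDa. Your shift fits both.

1. Denature both lysates and incubate each with and without PNGase F.
2. Run all four samples on one gel, with the digests adjacent, and confirm that digestion is complete.
3. If the digested bands align, attribute the shift to N-glycans. Otherwise, subtract the remaining gap from the original gap to estimate their contribution.
4. If a gap remains, extract fresh microsomes with 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice, then ultracentrifuge through a sucrose cushion. Calnexin should pellet and calreticulin should be released. A retained anchor predicts a larger pelleted share after treatment. Check solubility in 1% Triton X-100 separately, since aggregates also pellet.

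For a surviving gap, write "Mannose retention alone does not explain the shift." Delayed cleavage remains a hypothesis until you examine the N-terminus directly.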